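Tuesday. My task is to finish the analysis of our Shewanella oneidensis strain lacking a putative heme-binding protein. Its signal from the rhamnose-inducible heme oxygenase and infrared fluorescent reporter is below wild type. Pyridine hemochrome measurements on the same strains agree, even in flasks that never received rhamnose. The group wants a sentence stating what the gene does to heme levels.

My draft said that the deletion depletes heme, but that was unjustified. I had counted the flasks without rhamnose as sensor-free, although a leaky promoter could supply a heme-destroying enzyme there too. If the mutant responds differently to it, removing the construct might turn the deficit into a surplus. Chemistry on those same cells cannot tell me.

So I need plasmid-free mutant and wild type, grown alongside the reporter strains and assayed chemically. Their ratio of heme per biomass will decide my sentence, whether it shows a fall, a rise or neither.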